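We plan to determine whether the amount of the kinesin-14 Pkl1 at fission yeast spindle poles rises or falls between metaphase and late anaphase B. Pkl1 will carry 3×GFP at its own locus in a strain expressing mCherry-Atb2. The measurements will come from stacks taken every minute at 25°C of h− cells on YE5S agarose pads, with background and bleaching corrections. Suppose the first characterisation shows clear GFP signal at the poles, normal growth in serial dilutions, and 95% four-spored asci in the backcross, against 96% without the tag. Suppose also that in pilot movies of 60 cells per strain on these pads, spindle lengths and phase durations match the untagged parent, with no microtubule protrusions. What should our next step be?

The measurement is a change in Pkl1 at the poles between metaphase and late anaphase B, so the first issue is whether the tagged protein behaves normally. A triple GFP could impair the motor or its anchoring, and visible pole signal alone would not exclude that.

Normal growth is weak reassurance, because cells lacking Pkl1 also grow well. The spore count adds little, since a backcross carries an untagged copy that could mask a defect, and meiosis is not the process being measured.

The pilot movies are more telling. Loss of Pkl1 weakens the anchoring of microtubule minus ends at the poles, producing protrusions during mitosis. None appeared in 60 tagged cells, and spindle lengths and phase durations matched the parent under the actual imaging conditions. Zero in 60 puts the frequency below roughly five percent, whereas substantial loss of function should make protrusions reasonably common. A subtle effect remains possible, but the relevant phenotype has been examined, and further genetic validation is unlikely to change the decision.

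On the measurement side, one-minute intervals should sample both stages adequately at 25°C, and the tubulin channel supplies the staging. Bleaching could mimic a fall, but correction is already planned. GFP maturation is unlikely to dominate over such a short interval unless much of the protein is newly made. The poles are well separated by metaphase, so they can be measured individually. They move towards the cell tips later, but stacks and background subtraction should accommodate the changes in focus and surroundings. Following each cell through both stages also removes most of the variation in expression between cells.

The next step is to collect the quantitative movies with this strain, across independent cultures, and compare corrected, integrated pole intensity at metaphase and late anaphase B within each cell. I am fairly confident that the tag is fit for this purpose, while the direction of the change remains for those movies to show.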